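A rat has two levers, only one of which delivers nicotine, and presses both about equally. Scored after early training, it has failed to learn. Yet some such rats favour the drug lever later, when each dose costs more presses, possibly because careless pressing no longer pays.

A leaf given genes for making the bioplastic PHB in its cytosol can also fail its first examination. At three to five days, when fluorescent reporters peak, polymer may be undetectable. With a second delivery of the genes and a harvest on day thirteen, it becomes measurable.

The mechanisms differ, but each test closes before a real capacity has shown itself.

**Worked case**

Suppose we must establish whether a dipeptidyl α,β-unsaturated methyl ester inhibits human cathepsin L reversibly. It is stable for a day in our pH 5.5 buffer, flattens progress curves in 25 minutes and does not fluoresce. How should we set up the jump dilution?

Dilution closes this test, as harvest does for the leaf, and the capacity in question is permanent inactivation. Flattening, like reporter fluorescence, marks an earlier event, probably formation of a complex that can still dissociate. Diluting then could make an inactivator look reversible.

Such esters may need hours to become irreversible, so progress curves cannot supply the waiting time. Preincubate 100 nM enzyme with 500 nM ester for 1 and 12 hours. Unlike the rat and the leaf, the later sample gets no additional treatment. Dilute 100-fold into substrate at five times Km, and divide final rates by those of equally aged vehicle controls. Substantial, unchanged recovery supports reversibility over that period, while a fall towards zero provisionally indicates slow irreversible inactivation.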